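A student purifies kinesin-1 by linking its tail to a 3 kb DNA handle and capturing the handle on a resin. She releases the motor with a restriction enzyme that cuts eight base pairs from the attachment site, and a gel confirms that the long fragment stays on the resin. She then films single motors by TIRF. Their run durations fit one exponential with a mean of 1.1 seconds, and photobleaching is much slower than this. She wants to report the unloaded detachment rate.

Question 1. What error would come from seeing "3 kb DNA" and immediately adjusting the mean?

Dividing the mean by 1.5 would overstate the detachment rate by half. An allowance of that size is only a rough expectation for motors that still trail kilobase DNA while they are being filmed.

Question 2. When does DNA lengthen measured runs, and does that apply here?

It can do so when a large, free cargo slows the diffusion of a detached motor, even though drag is negligible. The likely explanation is that the motor rebinds too quickly for the camera to notice, joining consecutive runs together. A good exponential fit would not exclude this. What excludes it here is that the long fragment stayed on the resin. An eight-base-pair stub barely changes how fast the motor diffuses away.

Question 3. What should she report?

She should take the usual reciprocal, k = 1/τ = 1/(1.1 s), which is about 0.9 per second. She should give a bootstrapped confidence interval and her minimum scored duration, with no cargo correction.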